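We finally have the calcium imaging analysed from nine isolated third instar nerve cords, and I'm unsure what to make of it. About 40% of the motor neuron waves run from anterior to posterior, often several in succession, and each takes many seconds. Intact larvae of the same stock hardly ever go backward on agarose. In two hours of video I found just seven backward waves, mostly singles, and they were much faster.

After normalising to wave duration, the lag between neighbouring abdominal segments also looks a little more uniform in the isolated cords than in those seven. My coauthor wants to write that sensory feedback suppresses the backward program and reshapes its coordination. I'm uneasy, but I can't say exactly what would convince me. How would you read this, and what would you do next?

Your cords sound normal, but the claim goes beyond the data. Slow waves and frequent backward activity are typical of isolated preparations. Lost feedback may contribute, but dissection also injures the tissue, replaces haemolymph with saline and, if you removed the brain, cuts descending input. Meanwhile, larvae on open agarose have little reason to reverse.

The coordination comparison is weaker still. You are comparing runs with seven mostly single waves, and calcium with movement. Faster waves also have proportionally larger timing errors at a given frame rate, which alone could make their lags look less uniform. The cord largely sets abdominal phase lags itself, so your difference may well vanish.

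I'd first get proper backward runs from about ten intact larvae. Tie a filament of dental floss around the thorax, piloting the tightness, and leave it on while filming on agarose. The sustained constriction prompts bouts of roughly three to ten waves. Use these for abdominal phase, but not natural speed or reversal frequency. Alternatively, use body-width agarose channels and trigger reversal with a dead end or head touch, falling back on optogenetic activation of mooncrawler descending neurons. Ideally, image muscle GCaMP. Analyse first and later waves separately, match frames per wave by downsampling, and use animals as replicates.

If the difference survives, acutely silence proprioceptors in intact larvae, for example with temperature-sensitive shibire and temperature-matched controls. More spontaneous reversals would support suppression, and more uniform lags would support reshaping. For now, write that "backward waves were more frequent and slower in isolated cords" and leave feedback for the discussion.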